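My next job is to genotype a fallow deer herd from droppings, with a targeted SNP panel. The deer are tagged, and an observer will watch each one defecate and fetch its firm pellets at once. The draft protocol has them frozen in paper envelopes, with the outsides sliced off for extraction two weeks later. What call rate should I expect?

Sun and rain would be the usual concern, but these pellets won't lie out long enough to suffer.

I'm less easy about relying on a knife to harvest a very thin covering from stored material. That approach probably leaves some of the covering uncollected and adds a good deal of the filling, which can hamper the assay.

For me, that would be deer cells contaminated with digested forage and inhibitors. In koalas, frozen and shaved pellets lose about two thirds of loci, while pellets washed fresh lose about a sixth, though the reason is unconfirmed. I can't carry those figures over to deer. I do suspect a low call rate, which I might have blamed on the panel.

I'll test washing before we commit. From several deer I'll take pairs of pellets, treating one as drafted. The other I'll shake immediately in the kit's starting volume of lysis buffer and remove unbroken, then freeze the wash at −20°C and extract only the liquid. I'll compare missing loci, look at the worst samples, and check replicate washes for agreement. If deer behave like koalas, the washes should be clearly more complete, and we'll collect that way.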